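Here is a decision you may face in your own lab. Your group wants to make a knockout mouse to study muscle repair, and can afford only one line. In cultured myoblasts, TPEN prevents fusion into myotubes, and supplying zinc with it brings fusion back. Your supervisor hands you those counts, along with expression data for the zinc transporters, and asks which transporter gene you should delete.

Before choosing a gene, check the metal. In air, TPEN can take even tightly bound Cu(I), because oxidation traps it as Cu(II). Zinc plugs the chelator and stops that too, so your rescue fits copper equally well. That chemistry comes from buffer, so test your myoblasts. At nontoxic doses, compare vehicle, TPEN, the permeant Cu(I)-selective chelator PSP-2, and PSP-2 carrying equimolar Cu(I). If only empty PSP-2 mimics TPEN, copper genes belong on your shortlist. If PSP-2 measurably lowers copper and fusion continues, try zinc transporter knockdowns before ordering mice.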